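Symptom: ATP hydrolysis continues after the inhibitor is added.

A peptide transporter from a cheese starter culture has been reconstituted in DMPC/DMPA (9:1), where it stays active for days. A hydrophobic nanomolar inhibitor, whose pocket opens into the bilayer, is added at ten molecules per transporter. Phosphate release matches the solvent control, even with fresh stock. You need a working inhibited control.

Such readings can arise when lipids support turnover yet mask inhibition, possibly by admitting the compound poorly. DMPC/DMPA can demand roughly 30 times more inhibitor than POPE/POPG, so a tenfold excess may do almost nothing.

Prepare a second batch in lipids resembling the organism's membrane, keeping the lipid-to-protein ratio unchanged. Titrate both from equimolar to at least 300-fold, preincubating for one hour at room temperature. Normalize each to its own solvent control, and adopt the mixture that responds at low doses. Evidence for the shift is narrow, so let your curves decide.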